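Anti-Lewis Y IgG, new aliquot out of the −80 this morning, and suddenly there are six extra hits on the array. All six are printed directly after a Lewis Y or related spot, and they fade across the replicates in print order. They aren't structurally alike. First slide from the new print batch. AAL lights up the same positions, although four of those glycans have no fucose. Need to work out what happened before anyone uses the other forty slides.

This is almost certainly carryover during printing, with Lewis Y material left on the pin and deposited in the following spots. That explains the fading in print order, and AAL independently finds fucose where there should be none. The new antibody aliquot can't account for either, so I'll put the forty slides on hold and check the print.

- I'll compare the wash and dry settings with the last good run, and look for a low wash reservoir, weak vacuum or dirty pin. Inadequate washing is likeliest.
- I'll stain early, middle and late slides with AAL and the antibody, alongside an old-batch slide, to see how far it extends.
- I'll print the six source wells with clean pins before any Lewis Y. If they still light up, the wells are now contaminated too and need replacing from stock.

Before reprinting, I'll clean the pins, add wash cycles and test Lewis Y followed by several buffer spots. If those stain, I'll replace the pin. Buffer blanks after strong antigens should stay in the layout.

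Other glycans probably carried over too, invisibly to these two probes, so masking six positions isn't enough. I'll check with ConA and WGA. If it's widespread, the batch is only good for optimisation. If it's confined, I can release it with those positions excluded.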